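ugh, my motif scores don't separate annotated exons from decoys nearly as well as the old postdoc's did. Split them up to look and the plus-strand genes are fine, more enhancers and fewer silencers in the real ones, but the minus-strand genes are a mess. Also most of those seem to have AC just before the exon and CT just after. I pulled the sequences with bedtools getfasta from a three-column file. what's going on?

Your minus-strand exons are being read backwards, as their reverse complements. A three-column BED has no strand, so getfasta returns the plus strand for everything. The AC before and CT after are the donor GT and acceptor AG seen from the opposite strand.

Rebuild the file from your annotation with six columns (chromosome, start, end, name, score, strand) and rerun bedtools getfasta with -s. Strand must be in column six, so use 0 as a placeholder score. If you convert from GTF, subtract one from the starts.

Do the same for the decoys. If they were found by scanning the wrongly oriented sequence, regenerate them, and redo any training too.

Nearly all internal exons should then have AG before and GT after, and both strands should separate about equally well.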